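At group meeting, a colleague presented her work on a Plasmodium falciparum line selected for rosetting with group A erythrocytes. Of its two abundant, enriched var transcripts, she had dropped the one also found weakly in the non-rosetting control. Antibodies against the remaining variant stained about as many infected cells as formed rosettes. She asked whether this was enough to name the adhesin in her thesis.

Such data can arise when cells display two PfEMP1s and selection for the adhesive one enriches its companion. That passenger can be absent from controls and stain at the rosette frequency, while controls weakly transcribe the real adhesin.

She should restore the dropped candidate, make both NTS-DBLα proteins, and compare their erythrocyte binding and their antibodies' ability to break rosettes, using irrelevant-variant controls. Her thesis should name the variant for which staining, binding and disruption coincide. Co-display has rarely been documented, and two-color staining with cross-adsorbed antibodies would test it here.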